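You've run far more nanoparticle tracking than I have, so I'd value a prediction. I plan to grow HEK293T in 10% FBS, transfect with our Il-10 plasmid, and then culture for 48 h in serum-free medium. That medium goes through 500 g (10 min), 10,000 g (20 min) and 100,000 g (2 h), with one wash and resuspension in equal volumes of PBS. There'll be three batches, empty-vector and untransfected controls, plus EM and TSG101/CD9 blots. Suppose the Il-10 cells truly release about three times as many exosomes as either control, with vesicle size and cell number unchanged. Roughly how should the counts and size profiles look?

Nanoparticle tracking counts any sufficiently bright particle, so the measured ratio depends on how much background accompanies the exosomes. Residual serum lipoproteins and bovine vesicles would add similar counts to every group and compress the difference. To reduce threefold to twofold, however, they would have to equal the control exosomes in number. That is unlikely after serum-free collection and a washed pellet, particularly with rinsed monolayers, and most lipoproteins pellet poorly. A background of 20% of the control yield would still give about 2.7-fold.

Leftover transfection complexes could also be counted, but a substantial contribution would show up as an excess in the empty-vector sample over the untransfected one.

The Il-10 preparations should therefore give roughly three times as many particles per millilitre as either control, perhaps slightly less, with the two controls close together. Equal cell numbers and resuspension volumes make the dilution-corrected counts directly comparable at fixed camera and detection settings. All three profiles should have a main peak at roughly 100 to 150 nm and a tail towards larger sizes. The Il-10 curve should be about three times taller, and the curves should overlap once normalised to total count.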